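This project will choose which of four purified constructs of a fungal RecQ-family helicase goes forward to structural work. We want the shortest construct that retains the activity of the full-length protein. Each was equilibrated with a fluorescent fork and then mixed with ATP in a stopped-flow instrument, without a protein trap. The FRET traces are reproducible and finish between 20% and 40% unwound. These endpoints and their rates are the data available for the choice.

An unwinding endpoint is a yield under particular conditions, and those include what the enzyme met first. Loading it on DNA before supplying ATP can understate activity about twofold. The constructs need not suffer equally, so ranking the existing traces could select the wrong one.

1. Before any ranking, we will measure every construct both ways: incubated with DNA and started with ATP, and incubated with ATP and magnesium and started with DNA. Both arms will receive five minutes at 37 °C and finish at 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium.

2. We will vary incubation time and ATP, since excess ATP may lower activity. Prior consumption will be estimated as basal kcat × syringe enzyme concentration × time.

3. Traces will be fitted to F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], omitting an unneeded second phase. Comparisons will use A1 + A2 and the rates.

4. Size-exclusion fractions, including monomers, will be assayed separately. Light scattering will show whether ATP dissociates oligomers, although monomers can benefit too.

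5. We will vary the 3′ and 5′ tails to see whether the ranking depends on the fork.

6. Single binding events will be assessed separately by giving preloaded complexes ATP with excess single-stranded DNA. ATP-first traces include binding and cannot serve this purpose. Any strand used against reannealing may also sequester enzyme.

7. Any gain must disappear in an ATPase-dead control. If the orders agree, we will examine reannealing, inactivation and ATP depletion.

We will select the shortest construct that matches the full-length protein with each in its more productive order, listing order, substrate and turnover regime beside every amplitude. The effect is known from one helicase and its cause is unresolved, so our paired measurements will decide whether it matters here.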